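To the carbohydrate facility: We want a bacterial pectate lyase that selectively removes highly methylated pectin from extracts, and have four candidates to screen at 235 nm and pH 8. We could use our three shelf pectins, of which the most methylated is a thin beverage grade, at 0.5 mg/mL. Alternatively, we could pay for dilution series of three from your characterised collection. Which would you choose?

Reply: Your shelf set changes grade and methylation together. Whenever a signal responds to an incidental quality, samples with plenty of it seem to have more of whatever the signal was meant to report.

Geneticists meet this when they read unequal expression of the two X chromosomes as cells favouring one copy. Some samples are lopsided on other chromosomes too, possibly from contamination, and so exaggerate the favouritism.

Your beverage grade could be that lopsided sample. It probably contains short chains, and faster cleavage goes with shorter pectin for several lyases, though not all. You could select an enzyme that likes fragments, then find it unselective in your extracts.

Use the collection, because chain length can outweigh methylation as a predictor of rate. Ask for pectins near 0, 55 and 80% measured methylation, with similarly high number-average molecular weights by size-exclusion chromatography. Run each from 0.01 to 2 mg/mL and compare Km and Vmax/Km. The dilutions matter because methylation often alters Km much more than Vmax, so selectivity can fade or flip as substrate rises. Pick the candidate that discriminates at your extracts' pectin concentration.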